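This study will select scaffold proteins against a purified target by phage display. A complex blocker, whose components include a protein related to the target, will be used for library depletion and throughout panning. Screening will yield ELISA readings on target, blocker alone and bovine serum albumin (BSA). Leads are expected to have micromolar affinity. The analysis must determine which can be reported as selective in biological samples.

Every lead will be measured against the purified homologue, in the form present in the samples, whatever its ELISA background. Depletion is incomplete, and BSA cannot reveal this cross-reactivity. Milk-panned lysozyme binders on an oligomer-prone scaffold can bind immobilised, calcium-depleted α-lactalbumin about as well as their target, so we treat comparable behaviour as a risk.

Surface plasmon resonance will use 0.078–10 µM binder over target, homologue, BSA and any other close relative in the samples. Unselected scaffold, at up to 10 µM, will test for inherited binding. For each clone we will divide the homologue dissociation constant by the target's, with a ratio near one indicating no preference.

Competition ELISA will use target-coated wells and homologue-free blocker. Subsaturating binder will be pre-incubated with buffer, target, BSA or native homologue titrated to about 100 µM. Inhibition by target alone supports selectivity, whereas inhibition by homologue but not BSA confirms cross-reactivity. No inhibition by target suggests binding to plastic or adsorbed protein.

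Only adequately discriminating clones will advance. Failing that, we will try a different blocker with homologue counter-selection and repeat the analysis.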